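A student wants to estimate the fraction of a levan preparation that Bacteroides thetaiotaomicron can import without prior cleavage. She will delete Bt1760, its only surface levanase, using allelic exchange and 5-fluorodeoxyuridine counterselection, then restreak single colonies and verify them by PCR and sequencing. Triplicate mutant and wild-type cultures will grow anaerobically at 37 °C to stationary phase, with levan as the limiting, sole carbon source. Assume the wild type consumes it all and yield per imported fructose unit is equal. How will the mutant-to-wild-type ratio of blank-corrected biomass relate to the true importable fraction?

Using final biomass to measure available substrate works well for simple, stable sugars, where growth stops when the usable carbon runs out. Levan is a mixture of chain lengths, so I need the mutant to consume the importable chains while the others stay too large.

My first question is whether deleting Bt1760 also disables uptake. The enzyme associates with the SusCD transporter, but binding and transport are performed by other proteins, and an in-frame deletion should preserve their expression. Imported chains are still hydrolysed by internal fructosidases, and the released fructose induces the utilisation genes. The mutant may start more slowly, but a delay does not change the yield at a true plateau.

Next I wonder whether long chains could be shortened anyway. Levan is sensitive to hot acid, but should be stable in buffered medium at 37 °C, and filter sterilisation avoids heat damage. Lysed cells could release periplasmic fructosidases, and even a little enzyme can process a large amount of polymer given time. To distort the answer substantially, though, that release would have to supply fructose on a scale comparable to the importable pool before growth levels off. With little lysis during growth, I expect a small contribution, mattering mainly if the importable fraction is tiny or incubation continues for days. It would appear as a continuing upward creep in biomass. Wild-type carryover could supply much more cleavage, but restreaking and genotyping make that unlikely.

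I therefore expect the blank-corrected mutant-to-wild-type biomass ratio to approximately equal the importable fraction, measured by mass or fructose units rather than by number of chains. A ratio of 0.2 would mean that about 20% of the preparation can enter without cleavage. She should read each culture at its initial plateau, and a preparation consisting almost entirely of very long chains should give a ratio near zero.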